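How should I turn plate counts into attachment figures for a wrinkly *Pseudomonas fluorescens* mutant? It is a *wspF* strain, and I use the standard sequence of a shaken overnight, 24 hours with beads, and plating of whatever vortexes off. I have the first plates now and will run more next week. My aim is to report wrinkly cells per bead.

Count wrinkly and smooth colonies separately, and next week plate the dispersed inoculum too. Even this brief growth can let smooth variants spread, probably because they save on matrix, and beads do not retain wrinkly cells alone. Something like a third of your colonies could be smooth, though evidence for that figure is limited, so check yours. Report smooth / (smooth + wrinkly) at both stages. For your attachment figure, use only wrinkly colonies, multiplied by dilution factor × recovery volume / plated volume. Using the total would overstate it.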